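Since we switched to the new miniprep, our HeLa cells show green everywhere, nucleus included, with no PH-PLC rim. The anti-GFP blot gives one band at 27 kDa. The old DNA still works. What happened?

Your cells are making free GFP, which runs at 27 kDa and enters the nucleus. The fusion should be roughly 45 kDa. Since the old DNA works, the new prep most likely contains the wrong plasmid, such as empty GFP vector from a mixed stock or swapped tube, or a clone that lost the insert. The kit itself is unlikely to be responsible.

Digest old and new DNA side by side with enzymes that release the insert, or send both for whole-plasmid sequencing, which also catches a frameshift or stop codon.

Retransform the old DNA, pick two or three single colonies, and verify them before making a fresh glycerol stock. Keep some old DNA as your transfection control, and check any other plasmids prepped that day in case tubes were swapped.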